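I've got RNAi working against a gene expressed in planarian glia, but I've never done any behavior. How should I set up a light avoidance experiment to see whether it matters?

I'd film worms in a half-lit, half-dark dish and measure how quickly they reach the dark and how long they stay there. Test them rested and again after sustained stimulation, because even worms lacking glia can avoid light almost normally until challenged. Use a 10 cm dish with about 5 mm of their usual water, at culture temperature. In a dark room, mount a cool white LED overhead, starting around 500 lux, and shade half the dish. An infrared backlight and infrared-sensitive camera let you see both halves, provided the shade doesn't block the view.

Compare your knockdown with an unrelated dsRNA control, using intact, size-matched worms starved for a week. Aim for 20 to 30 per group across three independent RNAi rounds, confirming knockdown in each. Pilot with ten controls first, adjusting the light until they spend roughly 80% of their time in the dark.

For the baseline, dark-adapt the worms for 30 minutes, place one at a marked spot on the lit side with a wide-bore pipette, and film for five minutes. Alternate groups, swap the shaded side and score blind. Wipe the dish and replace the water between worms to remove mucus trails.

Then give both groups 20 minutes on an orbital shaker at 50 to 100 rpm, under an LED 25 to 30 cm away, checking that the water doesn't warm and controls still avoid light. Stagger worms so each is retested immediately, without dark adaptation. Compare the change from baseline between groups, including worms that never reach the dark. Your knockdown may have less effect than losing glia altogether.

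Also measure gliding speed under uniform dim light, because a slow worm can look indifferent to light. If both groups avoid light equally well, try two dimmer settings, since bright light can hide a mild defect.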